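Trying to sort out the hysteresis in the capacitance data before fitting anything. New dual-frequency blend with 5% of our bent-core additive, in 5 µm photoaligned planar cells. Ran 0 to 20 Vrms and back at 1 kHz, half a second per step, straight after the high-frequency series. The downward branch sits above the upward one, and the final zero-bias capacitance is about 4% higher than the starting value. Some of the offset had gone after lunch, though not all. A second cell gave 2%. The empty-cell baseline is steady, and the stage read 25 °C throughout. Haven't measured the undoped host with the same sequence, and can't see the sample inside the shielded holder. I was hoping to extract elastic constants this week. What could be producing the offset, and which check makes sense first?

My best bet is leftover director tilt, either from trapped domain walls or from the photoalignment layer remembering the high field. Both raise the zero-bias capacitance and can take hours to fade. Heating from the high-frequency series could contribute despite the stage reading, but would be gone within minutes.

First, take the cell out and repeat the sweep between crossed polarizers. Lingering lines or patches mean walls, which melting and slow cooling should clear. A uniform retardation change suggests surface memory, so lower the peak voltage and check the undoped host before blaming the additive.

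For this week's fits, use a fresh or annealed cell, run 1 kHz first, and wait for each reading to settle, allowing tens of seconds near threshold. If hysteresis persists, fit that first upward branch.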